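A coral biologist would naturally assume that formalin makes a live-or-dead stain pointless, since everything in the jar is dead. But I read that symbiotic algae fixed while alive reportedly keep trypan blue out, whereas those that died earlier turn blue. The reason is unknown.

I also read that spiders left for years in strong ethanol, unrefrigerated, can supply RNA for thousands of genes. Water removal probably slows the damage, and broken molecules can still be pieced together computationally.

Both measurements ask much less of a specimen than being intact. That may bear on my next job.

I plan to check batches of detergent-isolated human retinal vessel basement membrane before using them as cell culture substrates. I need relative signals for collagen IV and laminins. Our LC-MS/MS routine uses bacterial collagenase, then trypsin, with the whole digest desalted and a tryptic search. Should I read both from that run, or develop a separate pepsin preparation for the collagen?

The second route appeals only because my processing attacks the target, and I have just seen how poorly damage predicts detectability. Collagenase stands where formalin and shelf storage stood. My equivalent of the dye barrier or RNA pieces is probably the NC1 domain, which resists the enzyme. The chemistry differs, but the error would be the same: I would underestimate the direct measurement and spend scarce membrane on a detour.

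For these membranes, collagen IV is known to remain a leading component after both enzymes, at roughly 13–21% of matrix peak area. I will use the single run. I will allow 24 hours of collagenase at 37°C and overnight trypsin, confirm that nothing insoluble remains, and inject 2 µg in triplicate. I will look for α1:α2 near 2:1, setting tolerances from my own replicates.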